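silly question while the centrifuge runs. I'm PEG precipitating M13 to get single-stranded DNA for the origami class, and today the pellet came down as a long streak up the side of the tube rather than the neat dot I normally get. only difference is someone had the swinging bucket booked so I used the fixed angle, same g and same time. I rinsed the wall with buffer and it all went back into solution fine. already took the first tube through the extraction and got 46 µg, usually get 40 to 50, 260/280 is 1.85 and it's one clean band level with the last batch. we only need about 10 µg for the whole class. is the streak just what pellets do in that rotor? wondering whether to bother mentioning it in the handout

Yes, that's just what PEG pellets do in a fixed-angle rotor. The phage are driven outwards onto the wall of the tube and tend to stick where they land, whereas a swinging bucket sends them straight to the bottom. Your yield, purity and gel are all normal, so rinsing the wall did its job, and that first tube alone covers the class more than four times over.

If the students are only getting the finished DNA, I'd leave it out of the handout and put a line in your own prep notes. If they're doing the precipitation, it's worth mentioning, because someone looking for a dot could leave most of their phage behind. Something like this would do:

- Mark the side of the tube facing outwards before spinning. In a fixed-angle rotor, the pellet may form a streak up that side, which is normal.
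- Pour off the supernatant, spin again briefly with the mark facing the same way, and pipette off the last of the PEG.
- Run the resuspension buffer down the marked wall several times, even if you can't see anything there.

Carry on with any remaining tubes as usual. I'd freeze the spare DNA at −20 °C in class-sized aliquots, which could save you the prep next time.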